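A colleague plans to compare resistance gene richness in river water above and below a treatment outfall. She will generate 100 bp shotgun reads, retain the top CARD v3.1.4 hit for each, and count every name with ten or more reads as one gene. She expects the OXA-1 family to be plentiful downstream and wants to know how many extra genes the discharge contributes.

Each name in her table will come from a small fragment that often matches several references equally, with only one match retained. An abundant gene can thus appear as several. In this release, reads that assemble into OXA-4 are labelled mainly OXA-140, OXA-33 and OXA-31, the first two being shortened copies of OXA-4. Counting those names would inflate downstream richness.

She should align the hit references with their family, compare lengths, and trace short entries to full-length alleles. Assembling each sample gives her a serviceable means of naming complete genes, with attention to reference coverage and runner-up matches.

Whether tracing is enough without assembly needs testing in her pipeline. She should simulate 100 bp reads separately from OXA-4, OXA-1, OXA-31 and other close relatives. If OXA-4 alone generates the shortened labels, she can try pooling them under that candidate, counting reads once and recording the labels. Other families might behave similarly and deserve inspection.

I recommend counting only alleles backed by complete genes or distinguishing reads, and entering an unresolved family once.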